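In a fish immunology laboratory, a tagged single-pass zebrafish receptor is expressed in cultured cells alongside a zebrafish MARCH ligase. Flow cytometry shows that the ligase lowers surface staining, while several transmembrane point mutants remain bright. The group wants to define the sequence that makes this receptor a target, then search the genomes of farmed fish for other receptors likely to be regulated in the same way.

A mutant's brightness reflects two simultaneous events: one side chain leaves and another arrives. Resistance can therefore mean either lost recognition or new interference, however reproducible it is.

These explanations diverge when the native sequence disappears altogether. A required sequence takes susceptibility with it, whereas a merely permissive one can be exchanged.

Hence, make every hydrophobic-segment residue valine, conserving length, anchors, flanks and tail lysines. Verify normal surface staining, then compare downregulation with wild type. If it survives, the replaced side chains offer no required motif to search for. If it disappears, a requirement gains support.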